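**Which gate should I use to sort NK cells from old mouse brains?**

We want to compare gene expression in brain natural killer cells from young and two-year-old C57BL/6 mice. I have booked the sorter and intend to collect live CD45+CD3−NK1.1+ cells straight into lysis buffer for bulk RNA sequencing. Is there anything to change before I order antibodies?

**Best answer**

Add lineage markers, or you might sequence myeloid cells as NK cells. Microglia and macrophages can be NK1.1-positive in symptomatic SOD1-G93A spinal cord, and microglial Klrb1c induction suggests true expression, which blocking would not remove. Whether ageing brain behaves similarly is uncertain, and even the ALS findings vary, so run a pilot. Overlay your intended population on CD45 versus CX3CR1 and examine F4/80 at both ages. Then collect CD45-high CX3CR1−F4/80−CD3− cells that are positive for NK1.1, NKp46 and CD49b. Bright CD45 alone would still let macrophages through.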